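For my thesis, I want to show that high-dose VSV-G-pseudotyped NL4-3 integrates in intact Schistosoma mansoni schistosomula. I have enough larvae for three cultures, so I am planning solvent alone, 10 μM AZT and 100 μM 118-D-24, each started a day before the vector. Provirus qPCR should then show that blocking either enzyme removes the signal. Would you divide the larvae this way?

I would change the groups. Neither inhibitor measurably cuts the provirus signal in these larvae, although integration is demonstrable without drugs, so three similar readings would leave your question unanswered.

Use no vector, active DNase-treated vector, and a matched dose inactivated at 65°C for two hours. After one to two days, only the active group should have cDNA well above background. That DNA could be unintegrated, so sequence its junctions with the genome. Expect about a tenth to show the vector's terminal CA touching host sequence, the mark of integrase. Rest your thesis claim on those junctions plus the heated comparison.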